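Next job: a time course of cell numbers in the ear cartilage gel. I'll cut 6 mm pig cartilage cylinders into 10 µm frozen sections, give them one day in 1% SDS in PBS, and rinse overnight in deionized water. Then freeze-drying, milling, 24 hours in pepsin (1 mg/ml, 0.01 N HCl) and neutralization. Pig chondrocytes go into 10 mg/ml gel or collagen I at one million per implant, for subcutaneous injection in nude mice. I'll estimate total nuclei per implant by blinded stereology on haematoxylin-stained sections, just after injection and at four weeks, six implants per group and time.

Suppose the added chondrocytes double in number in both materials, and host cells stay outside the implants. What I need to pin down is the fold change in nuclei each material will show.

I'm counting total nuclei per implant, so shrinkage or swelling of either gel shouldn't change the result, provided the stereology covers the whole implant. With host cells excluded, what could separate the materials is a background of nuclei brought in by the cartilage itself.

Could donor nuclei survive the detergent? Cartilage is dense, and I'd take that seriously in intact cylinders. A persistent background B would turn the ratio into (2 million + B)/(1 million + B), so I'd need about 250,000 recognisable donor nuclei per implant to pull it down to 1.8. A few milligrams of dry cartilage might originally have held roughly a million cells, which means that something like a quarter of them would have to come through the processing intact.

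That seems very unlikely to me. At 10 µm, the sections are thinner than a typical ear chondrocyte, so most lacunae are cut open and the SDS has only micrometres to travel. A day in 1% SDS should dissolve membranes and strip histones, and the remains are then milled and digested in acid pepsin. Some DNA may persist without a nuclease step, but smears and fragments won't meet the criteria for a nucleus. Even 1% survival would leave the ratio at about 1.99. A section of cell-free gel would confirm this cheaply.

I also wonder about residual SDS harming the added cells. Thin sections rinse readily, though, and the supposition that the cells double in both materials already excludes any effect on net growth.

So I expect about a twofold increase in nuclei in both the cartilage gel and collagen I, from roughly one million to two million per implant. If some cells stay in the syringe, both counts will be proportionally lower and the fold change will still be about two.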